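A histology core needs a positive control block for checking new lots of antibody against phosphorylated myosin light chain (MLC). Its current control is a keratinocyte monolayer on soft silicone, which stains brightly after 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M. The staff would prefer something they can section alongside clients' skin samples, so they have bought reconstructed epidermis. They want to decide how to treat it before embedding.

Most people would apply the same cytokines, expecting a brighter block. Working out where the stain comes from leads to another choice.

Mean intensity is the sum, over compartments, of area fraction multiplied by local intensity. In monolayers, much of the signal lies on stress fibers attached to matrix adhesions, which inflammation enlarges. In epidermis, diphosphorylated MLC lines the junctions of differentiated cells, and inflammation impairs both junctions and differentiation. The two sums can therefore move in opposite directions, and softening a monolayer's support does not supply the missing layers. Junction damage and nuclear YAP occur in both models, so neither promises bright staining.

It follows that untreated epidermis is the better candidate. Fix untreated and 24-hour treated pieces identically, and map phospho-Ser19 and phospho-Thr18/Ser19 MLC by layer. For each, calculate (treated mean − background)/(untreated mean − background), expecting a value below one. Confirm stimulation through IL-8 induction.

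The mechanism is unproven and the evidence comes largely from one cell line, so check independent cultures before embedding the whole batch.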